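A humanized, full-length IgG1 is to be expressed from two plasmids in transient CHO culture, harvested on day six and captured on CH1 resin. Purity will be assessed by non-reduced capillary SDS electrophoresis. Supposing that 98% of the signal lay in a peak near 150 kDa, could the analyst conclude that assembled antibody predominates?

A single peak is being asked to establish composition, which is unsafe when a related species falls in the same place. Thus, in mass images of young wheat, acetylated wall fragments masquerade as ferulate-bearing ones. Among antibodies, certain humanized heavy chains elude the chaperone BiP and are secreted as homodimers. In Fab production, the shortened heavy chain weighs about as much as a light chain, so right and wrong pairs both appear near 50 kDa.

Full-length chains offer no such coincidence. Their homodimer is about 100 kDa, and this method separates it from the 150 kDa antibody. The analyst should integrate the peaks as usual and report the preparation as predominantly assembled IgG.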